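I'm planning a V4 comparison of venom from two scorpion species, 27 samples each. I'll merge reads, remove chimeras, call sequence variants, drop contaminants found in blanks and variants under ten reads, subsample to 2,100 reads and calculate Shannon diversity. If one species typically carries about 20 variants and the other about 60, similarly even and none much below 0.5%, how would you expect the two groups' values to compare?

Let's start with the ideal values. For an even community, Shannon diversity is the natural log of richness, so we get about 3.0 for 20 variants and 4.1 for 60.

Both groups get 2,100 reads, but equal depth needn't mean equal error, because the richer community loses more to undersampling. How much more? A variant at 0.5% gets about ten reads, and its chance of being missed is roughly three in 100,000. The downward bias in Shannon is approximately richness minus one, divided by twice the read count, giving 0.005 and 0.014. The errors don't quite cancel, but they leave only 0.01 against a gap of 1.1.

The ten-read filter could also trim the richer species more. However, we apply it before subsampling, so only the rarest variants in the shallowest libraries are vulnerable, and they contribute little. Erasing the gap would take losing about two thirds of that species' variants.

We should therefore expect the 60-variant species to be clearly higher, by about 1.1 in natural-log units or 1.6 bits. Values should sit near 3.0 and 4.1, with both slightly lower if abundances are somewhat uneven. Your depth is adequate for this comparison.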